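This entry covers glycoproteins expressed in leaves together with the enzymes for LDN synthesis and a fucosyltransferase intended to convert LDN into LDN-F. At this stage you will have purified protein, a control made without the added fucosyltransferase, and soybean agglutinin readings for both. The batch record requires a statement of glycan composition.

Most people first equate lost binding with conversion, but antennae lacking GalNAc also bind nothing.

1. Prefer schistosome FucTD or FucTE, which yield mostly LDN-F. Hybrid FucT9a also suppresses binding but makes substantial fucosylated terminal GlcNAc.
2. Take mass spectra of PNGase A-released glycans before and after treatment with β-N-acetylglucosaminidase and β-N-acetylhexosaminidase, because only fucosylated antennae survive.
3. Report each survivor's fraction of total post-digestion intensity separately, because the product 203 Da below single LDN-F lacks GalNAc.
4. Repeat for new enzymes, carriers or hosts, because the evidence covers only one carrier in one plant.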